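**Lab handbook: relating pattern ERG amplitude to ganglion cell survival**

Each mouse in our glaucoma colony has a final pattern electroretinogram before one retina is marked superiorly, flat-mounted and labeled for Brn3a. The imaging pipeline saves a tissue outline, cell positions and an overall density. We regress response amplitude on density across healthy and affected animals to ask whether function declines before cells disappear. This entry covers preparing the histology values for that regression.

Ganglion cells are several times more crowded in central and mid-peripheral retina than at the rim, so a mount's average depends on how much rim survives dissection. Losing rim pushes density up and total count down. If affected retinas tear more readily, a mouse with real cell loss can show a normal density and a weak response, mimicking dysfunction that precedes cell death. Step 4 is the essential protection against this.

1. **Outline the tissue and locate the optic disc at one scale.** Exclude relief cuts, because bare glass is not retinal area.
2. **Record each pixel's distance from the disc and angle from superior.** These coordinates identify comparable places in different eyes.
3. **Close the cuts digitally.** Divide the pixels into thin concentric rings, order them by angle, omit cut gaps and set each ring out as a centered row with its cell counts. Otherwise, differently placed cuts waste overlap. Holes and folds stay as missing data because they occupy real retinal positions.
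4. **Align all masks at the disc and keep their intersection.** Include healthy and affected mice together, since a separate region for each group would preserve the bias.
5. **Divide the cells in that intersection by its area.** Enter one value per mouse into the regression, because animals are the independent units.
6. **Compare missing tissue between groups.** Estimate it as the union area of all masks minus each mount's area. Look for torn margins, as shrinkage or smaller eyes can also explain a small mount.
7. **Report the regression with both density measures.** The usual size of this bias is uncertain, and the comparison shows whether your conclusion depends on coverage.

Limit any claim of preserved cell density to the region analyzed. Cells could still have died in the periphery that was left out.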